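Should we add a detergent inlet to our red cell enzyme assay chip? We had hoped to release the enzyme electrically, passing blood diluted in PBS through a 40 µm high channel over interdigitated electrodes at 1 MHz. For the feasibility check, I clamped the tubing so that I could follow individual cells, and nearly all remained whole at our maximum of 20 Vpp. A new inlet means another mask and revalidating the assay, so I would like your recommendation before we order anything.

The clamped tubing is what matters. In still PBS, negative dielectrophoresis moves cells onto the weak-field electrode centres, where they can survive voltages that lyse cells flowing across the edges. You may not need detergent.

Pump at 1–2 mm/s, apply 20 Vpp, and wait several transit times. Look for cells entering but neither leaving nor accumulating, with the outlet well below 50 °C. Step the voltage down to find the minimum, repeat at other speeds, and confirm with effluent counts. Redesign only if no speed your assay can accept gives complete lysis.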